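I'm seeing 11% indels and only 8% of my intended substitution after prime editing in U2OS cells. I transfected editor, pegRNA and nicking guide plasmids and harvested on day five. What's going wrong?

The likeliest problem is the nicking guide. When both strands are nicked before the edit has resolved, you can get a double-strand break and end joining. Mismatch repair may also be removing your substitution, making the ratio worse.

The quickest test is to transfect editor and pegRNA with and without the nicking guide, and sequence both alongside untransfected cells. Meanwhile, look at the indel alleles in your existing data for these patterns.

1. Deletions around or between the nicks point to the second nick, especially if they disappear without it. Switch to a PE3b guide, which matches only the edited sequence and so nicks mostly after editing. With standard SpCas9, search NAG PAMs as well as NGG. NAG is weak but can suffice for this nick, so test whether the guide raises editing over the pegRNA alone. If no PE3b guide works, compare three or four NGG guides about 40 to 100 bases away on either side, and try less nicking plasmid.

2. Clean but weak editing without the nick suggests mismatch repair or an inefficient pegRNA. Use PEmax with MLH1dn and an epegRNA, and add silent changes near the substitution, ideally destroying the PAM. If it stays low, test primer binding sites of about 10, 13 and 15 bases with two or three template lengths.

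3. Scaffold-derived insertions or duplications that persist without the nicking guide implicate the pegRNA. Try different template lengths, keeping roughly 10 bases of homology beyond the edit and avoiding a C as the first base of the extension.

4. Similar indels in untransfected cells mean PCR, sequencing or alignment background, or an existing variant. Check for homopolymers and review your quantification window. If these numbers came from Sanger deconvolution, confirm them by amplicon sequencing.

For the next run, I'd compare no nick, your current nick and the best alternative, each with and without MLH1dn. A plasmid mass ratio of about 9:3:1 for editor, pegRNA and nicking guide is a sensible start, and day five is fine for harvesting. If every nick stays messy, drop it, keep MLH1dn and sort for transfected cells to recover efficiency.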